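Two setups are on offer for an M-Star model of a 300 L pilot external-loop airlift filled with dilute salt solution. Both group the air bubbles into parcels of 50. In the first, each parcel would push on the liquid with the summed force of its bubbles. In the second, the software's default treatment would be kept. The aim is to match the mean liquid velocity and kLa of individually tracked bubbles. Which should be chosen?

The first is better, as adding up the forces shows.

Let M bubbles each exert force f, giving Mf when tracked individually. Grouping them N at a time makes M/N parcels. Each exerts N^n × f, where n is the third-law coupling exponent. For the same bubbles, the total is therefore

F = (M/N) × N^n × f = Mf × N^(n−1).

At the default n = 0.5 and N = 50, F is about Mf/7. Once the flow adjusts, a pilot airlift circulates at roughly half speed.

Interfacial area still counts every bubble, and in fact grows, while the Higbie kL scarcely responds. Their product, kLa, ends up about 5% higher and gives little warning.

F is independent of N only when n = 1, which brings mean velocity back almost exactly. Parcels must still be small, since kLa then falls short by a few percent at 50 and by over a tenth at 300.

Take n = 1 with parcels of 50, and verify time-averaged velocity and kLa separately against N = 1.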